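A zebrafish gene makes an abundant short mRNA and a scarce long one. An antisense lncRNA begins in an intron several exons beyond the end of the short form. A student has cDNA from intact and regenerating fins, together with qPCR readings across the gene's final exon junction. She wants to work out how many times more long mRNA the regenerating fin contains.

Start by listing the molecules that carry that junction. Let L be the amount of long mRNA. The lncRNA's promoter may also fire in the sense direction, making an amount S of RNA with an unannotated first exon spliced onto the host's remaining exons. Both give the same amplicon, so the signal is L + S.

If L rises F-fold while S stays constant, then

apparent fold change = (FL + S)/(L + S) = 1 + (F − 1) × L/(L + S).

When S dominates, this approaches 1. If S also changes, the error can run either way.

Recovering F requires removing S. That RNA lacks every host exon before its start, so place the forward primer upstream of the internal promoter and amplify across a splice junction absent from the short form. The ratio becomes FL/L = F, although any intermediate isoforms carrying the junction count too.

Such an RNA occurs at Trdn in mouse heart. Whether fins make one here needs checking by stranded RNA-seq or 5′ RACE.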